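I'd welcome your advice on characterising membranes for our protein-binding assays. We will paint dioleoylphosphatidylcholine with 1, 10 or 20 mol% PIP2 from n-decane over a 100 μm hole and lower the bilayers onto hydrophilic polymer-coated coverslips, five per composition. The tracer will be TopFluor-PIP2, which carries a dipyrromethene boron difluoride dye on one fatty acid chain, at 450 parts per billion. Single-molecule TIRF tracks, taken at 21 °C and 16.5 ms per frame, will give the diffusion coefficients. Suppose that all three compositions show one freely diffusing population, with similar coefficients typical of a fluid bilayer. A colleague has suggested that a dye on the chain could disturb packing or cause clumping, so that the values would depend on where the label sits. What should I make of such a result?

Your colleague's concern depends mostly on how much dye is present. At 450 parts per billion, you have about one labelled lipid in two million, or roughly one per square micrometre of bilayer. The dye can disturb its immediate neighbours, but that is far too little to change the packing of the membrane. Dye-driven clumping would require very strong association between scarce molecules whose highly charged headgroups repel each other. Substantial aggregates would also tend to appear as brighter, slower spots, whereas you would be seeing one freely diffusing population.

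The label could still affect the motion of the molecule carrying it. However, lipid diffusion in a fluid bilayer is governed mainly by the surrounding membrane and depends only weakly on the size of the tracer. As a rough estimate, moving the dye might shift the coefficient by ten or twenty percent, while mistaking a fluid membrane for a gel would take orders of magnitude. Any small offset should also be similar across your three compositions. The chain is a sensible place for the label, since it leaves the headgroup intact.

The similarity between compositions is itself reasonable. Dioleoylphosphatidylcholine is nearly 40 °C above its melting transition at 21 °C, PIP2 has little tendency to cluster without multivalent cations or proteins, and the polymer cushion limits contact with the glass.

I would take the result at face value: PIP2 is freely mobile, and your bilayers are similarly fluid from 1 to 20 mol%, with no sign of trapping or slow domains at the scale you resolve. That scale is roughly a few hundred nanometres per frame, so the claim does not extend to fleeting nanoscale associations. You do not need a second label position before proceeding. Report the values as TopFluor-PIP2 diffusion coefficients and use them as the baseline for binding assays in the same buffer.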